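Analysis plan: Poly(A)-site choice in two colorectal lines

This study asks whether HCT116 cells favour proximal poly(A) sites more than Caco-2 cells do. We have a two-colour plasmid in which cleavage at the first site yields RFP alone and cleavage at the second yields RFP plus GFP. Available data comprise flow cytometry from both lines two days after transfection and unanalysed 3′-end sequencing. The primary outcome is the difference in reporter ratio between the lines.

A result taken from the existing transfections could wrongly declare the lines alike. Transient reporters can hide real differences despite responding correctly to site strength and inhibitors.

We will therefore integrate an inducible version using piggyBac, select three independent pools per construct and line for about two weeks, and measure 48 hours after induction. Each pool's score will be median log2(RFP/GFP) among RFP-positive cells, minus that line's control lacking the proximal site. Higher scores indicate greater proximal usage. Because supporting evidence is limited, we will check the direction against our endogenous sequencing data.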